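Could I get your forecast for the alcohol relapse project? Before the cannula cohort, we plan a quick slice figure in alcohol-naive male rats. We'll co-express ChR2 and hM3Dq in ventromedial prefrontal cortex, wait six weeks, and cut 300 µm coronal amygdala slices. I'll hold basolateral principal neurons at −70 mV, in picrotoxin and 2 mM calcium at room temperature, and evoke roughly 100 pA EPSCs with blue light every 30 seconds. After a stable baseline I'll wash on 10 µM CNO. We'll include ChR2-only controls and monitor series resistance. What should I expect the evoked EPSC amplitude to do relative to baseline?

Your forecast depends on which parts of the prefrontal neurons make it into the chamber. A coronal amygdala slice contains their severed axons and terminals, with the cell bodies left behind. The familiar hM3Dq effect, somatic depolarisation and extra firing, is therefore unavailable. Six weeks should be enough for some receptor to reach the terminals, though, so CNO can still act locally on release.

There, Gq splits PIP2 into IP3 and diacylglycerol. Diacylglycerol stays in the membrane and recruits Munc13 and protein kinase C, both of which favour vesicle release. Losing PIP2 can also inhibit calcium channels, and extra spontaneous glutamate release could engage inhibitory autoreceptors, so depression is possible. Is there any reason, then, to count on these terminals being activated? Nothing you have described settles the competition, and theory takes me no further. It is only from experimental measurement that hM3Dq appears capable of depressing this prefrontal input to the amygdala, for reasons still unclear.

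I therefore lean towards a drop of around a third from baseline, with flat controls. That rests on little evidence, and results elsewhere go both ways, so measure the direction before committing animals to cannulas. Adding a second light pulse 50 ms after the first will help, as a rising paired-pulse ratio alongside a falling EPSC suggests reduced release. If you see that, your intended activation risks partly inhibiting the pathway.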